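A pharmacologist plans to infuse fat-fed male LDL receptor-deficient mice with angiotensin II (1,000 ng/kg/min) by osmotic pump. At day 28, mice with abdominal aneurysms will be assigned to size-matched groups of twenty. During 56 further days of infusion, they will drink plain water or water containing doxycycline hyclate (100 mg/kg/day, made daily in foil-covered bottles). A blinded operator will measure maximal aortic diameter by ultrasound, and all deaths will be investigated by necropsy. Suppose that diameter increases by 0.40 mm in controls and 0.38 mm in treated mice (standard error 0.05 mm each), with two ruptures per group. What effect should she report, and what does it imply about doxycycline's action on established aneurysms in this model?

Ultrasound responds to the position of the aortic wall, so I am looking at net widening, with no direct reading of drug exposure or metalloproteinase activity. If doxycycline did nothing, I would expect both groups to keep expanding under angiotensin II, with similar numbers of ruptures. That matches these results, but I should ask what could hide a real benefit.

The same picture would appear if hardly any drug reached the blood. Doxycycline can degrade in light, taste bitter and bind dietary metal ions. Here, though, it is made daily and protected by foil, which leaves little opportunity for degradation. Mice with no other water cannot largely avoid it for eight weeks without obvious dehydration. Doxycycline is orally absorbed, and 100 mg/kg/day is a substantial dose by a route that routinely produces systemic effects in mice. A plasma measurement would document exposure, but near-total delivery failure is an unlikely explanation.

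I also wonder whether deaths could conceal a difference by removing the fastest-growing aneurysms. That would matter most if one group lost appreciably more animals. With two ruptures among twenty in each, and all deaths examined, I see little room for that distortion, although so few events say little about rupture protection itself.

The treated-minus-control difference is 0.38 minus 0.40, or −0.02 mm. Combining the two standard errors gives about 0.07 mm, so the 95% confidence interval runs from roughly −0.16 to +0.12 mm.

I would have her report that difference and interval as no detectable effect on expansion over 56 days. The likeliest reading is that doxycycline at this dose does little or nothing to slow established aneurysms in this model. The point estimate is 5% less growth, and the data argue against arrest, regression or slowing by more than about 40%, while leaving a smaller benefit possible. They do not address whether it prevents aneurysms from forming.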